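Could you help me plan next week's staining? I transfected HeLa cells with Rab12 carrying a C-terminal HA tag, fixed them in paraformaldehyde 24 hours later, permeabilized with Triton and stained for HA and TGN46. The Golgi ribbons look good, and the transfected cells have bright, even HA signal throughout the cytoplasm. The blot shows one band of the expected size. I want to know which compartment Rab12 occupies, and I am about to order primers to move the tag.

Fixing first and permeabilizing second is standard, but it crosslinks soluble Rab12 in place. With overexpression, that pool can hide the Golgi signal completely, and Triton cannot remove it afterward. An N-terminal tag is the safer design because Rabs are prenylated at the C-terminus, but the haze occurs with either tag. Before ordering primers, wash out the cytosol while the cells are still unfixed. Dilute digitonin allows this by opening the cholesterol-rich plasma membrane and largely sparing internal membranes.

1. Chill a buffer of 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate, plus a 5× version.
2. A day after transfection, gently wash the live cells twice with 1× buffer.
3. **Incubate in 1× buffer containing 40 µg/mL digitonin for 5 minutes on ice.**
4. Wash once in 1×, incubate in 5× for 5 minutes, and wash again in 1×.
5. Now fix in 4% paraformaldehyde for 15 minutes and wash with PBS.
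6. Block for 30 minutes in PBS with 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine, then stain for HA and TGN46.

Other labs have had mixed results, so check the method with unextracted, untransfected and soluble GFP coverslips. The haze and cytoplasmic GFP should disappear, TGN46 should keep its shape, and only transfected cells should show HA. If GFP stays, increase the digitonin concentration or time. If cells lift or ribbons deform, reduce them. If HA vanishes, replace the 5× incubation with 1×, since high salt can strip weakly bound protein and its necessity is untested.

Overlap with TGN46 would show an extraction-resistant Golgi pool. It would not prove normal prenylation, exclude other locations or tell you what fraction is bound in living cells.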